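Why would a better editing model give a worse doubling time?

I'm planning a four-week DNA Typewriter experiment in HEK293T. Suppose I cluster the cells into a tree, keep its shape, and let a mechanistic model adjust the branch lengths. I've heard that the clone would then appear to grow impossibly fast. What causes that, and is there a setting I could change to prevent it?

Best answer: The effect is real, but its mechanism is unresolved, so I can't point you to a setting. In HEK293T, having SciPhy re-date a frozen UPGMA tree pushes constant-rate growth to more than twice its proper level. The identical topology gives sensible growth when merely rescaled, which locates the trouble in the newly assigned branching times. That doesn't tell us why they go wrong, or that another fixed topology would be safe.

You can avoid it without knowing the cause. Let SciPhy infer shape and timing simultaneously in BEAST 2, with a 28-day origin, per-tape editing rates and unequal insertion probabilities. Reckon on two weeks for 1,000 cells. Estimate the sampling fraction as well, or growth will come out about a sixth lower.

The cheap alternative is to multiply the branches of an order-aware UPGMA tree by 28/root height and fit a birth-death-sampling model to it unchanged. Use that for growth only, as its splits fall up to several days earlier.

Go with joint inference if you can afford it, and compare exp(28r), where r is birth minus death, with your final count.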